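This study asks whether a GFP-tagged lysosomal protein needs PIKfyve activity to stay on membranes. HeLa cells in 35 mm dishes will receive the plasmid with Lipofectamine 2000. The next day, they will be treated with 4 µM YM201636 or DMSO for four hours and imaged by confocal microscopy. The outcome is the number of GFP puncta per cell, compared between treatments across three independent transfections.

Dishes will enter the analysis only if they were washed at least three times before dosing. YM201636 can readily precipitate with transfection reagents, and a single medium change leaves residue, so persistent puncta could simply reflect underdosing.

For each wash, we will add about 2 mL of warm, drug-free complete medium to the aspirated dish, rock, and aspirate without letting the cells dry. All controls will be washed identically. Timing will start when we add drug or DMSO diluted in fresh medium that has never contacted reagent.

After dosing and before imaging, we will look for crystals or new particles against the transfected DMSO control. We will also compare vacuolation in mock-transfected and untransfected cells given the same drug medium. Vacuoles alone will not qualify a dish, since even 100 nM has mild effects by four hours. Precipitate or a weaker mock response will trigger a repeat with more washes at the same dose, because three is a precaution based on bench observation.

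We will then report the drug-minus-DMSO difference in mean puncta count for each transfection.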